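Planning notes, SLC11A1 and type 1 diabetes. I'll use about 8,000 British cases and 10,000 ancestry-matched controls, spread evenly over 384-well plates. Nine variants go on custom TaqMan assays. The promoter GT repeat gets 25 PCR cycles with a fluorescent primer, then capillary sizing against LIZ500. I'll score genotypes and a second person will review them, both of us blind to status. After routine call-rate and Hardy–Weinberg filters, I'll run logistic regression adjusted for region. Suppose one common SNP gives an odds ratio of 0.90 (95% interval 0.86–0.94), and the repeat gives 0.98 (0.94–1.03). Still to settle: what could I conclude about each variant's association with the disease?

Following an allele from DNA to final call, the first place you could lose it is amplification or TaqMan clustering, where a heterozygote might become a homozygote or a missing call. Your odds ratio corresponds to an allele frequency difference of roughly two percentage points, so genotyping would need a bias of that size between cases and controls. Shared plates, blind scoring and your filters make that unlikely. Errors that affect both groups equally generally pull the estimate towards one.

The repeat has further opportunities for loss, because slippage turns some product into stutter peaks and shorter alleles can amplify preferentially. However, capillary sizing resolves two-base differences, and 25 cycles with reviewed traces should keep miscalls low. Turning a true 0.90 into 0.98 would mean losing about four-fifths of the log odds ratio. A few percent of miscalls would barely move it.

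You can therefore conclude that the SNP shows a modest association, with about 10% lower odds per copy of the coded allele, assuming an additive model. The interval implies a P value of roughly 0.000005, which comfortably survives correction for your ten or so variants, although it falls short of genome-wide significance. The SNP may be tagging a linked variant, so this doesn't establish causality. The repeat shows no evidence of association, and for the allele contrast tested, your data argue against more than about a 6% decrease or 3% increase in odds. Smaller effects, or effects of rare repeat alleles, remain possible.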